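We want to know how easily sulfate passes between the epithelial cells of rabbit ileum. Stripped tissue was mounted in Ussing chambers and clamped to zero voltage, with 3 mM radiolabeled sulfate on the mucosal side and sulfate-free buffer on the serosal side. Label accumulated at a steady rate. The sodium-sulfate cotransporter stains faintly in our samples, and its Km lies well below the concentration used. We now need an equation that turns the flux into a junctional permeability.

Sulfate has been followed only in the absorptive direction, which is also the direction in which its carrier works. A saturated carrier runs at its top speed, and even a scarce one can move more than diffusion does.

With donor concentration C, paracellular permeability P and an effectively empty receiver, the two routes add to give the apical-to-basolateral flux:

Jab = Vmax·C/(Km + C) + P·C.

Dividing by C yields P + Vmax/(Km + C). Knowing that C exceeds Km does not tell us whether the extra term is small compared with P, so we need another equation.

Obtain it from matched tissue by placing 3 mM labeled sulfate on the serosal side and sulfate-free buffer on the mucosal side. At zero voltage, diffusion is the same both ways, while the absorptive carrier should add little to the reversed flux. Thus Jba ≈ P·C, which gives:

P ≈ Jba/C, and active flux ≈ Jab − Jba.

The one-way calculation is therefore too high by the factor Jab/Jba, which is more than twofold whenever the carrier supplies most of the absorption. Steady accumulation and voltage clamping offer no protection, because carriers also work steadily at zero voltage.

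To find a concentration at which diffusion dominates, note that well above Km, Jab − Jba approximates Vmax. The routes are then equal at C ≈ Vmax/P, and the active share, Vmax/(Vmax + P·C), falls to a tenth at nine times that concentration. Measure both directions there and check that the confidence interval on Jab/Jba sits closely around one. Such a high concentration may introduce osmotic and electrical gradients, and it will not reveal the passive share in a living rabbit.

Edge damage or secretion through cells would make even Jba/C too high. Until the reversed flux is available, report the existing result as apparent total permeability.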